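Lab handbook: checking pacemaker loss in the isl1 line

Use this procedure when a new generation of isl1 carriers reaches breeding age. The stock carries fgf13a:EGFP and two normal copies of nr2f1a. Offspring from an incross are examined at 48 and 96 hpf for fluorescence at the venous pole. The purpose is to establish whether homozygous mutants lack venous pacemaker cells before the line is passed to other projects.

1. Check the genotype on the tank record. This reporter gives a false impression of pacemaker expansion when nr2f1a and isl1 are lost together, because labelled epicardial cells build up on and in the venous atrial wall. This stock has normal nr2f1a, so ordinary whole-heart scoring applies.
2. Select embryos that carry the transgene, so that a dark venous pole cannot simply mean that the reporter was not inherited.
3. Set the exposure on wild-type siblings. Their epicardial labelling is faint, and bright venous muscle is a dependable pacemaker reference.
4. Score venous signal as present or absent at both ages. Ignore the atrioventricular node and sinus venosus, because their fluorescence is not what you are testing.
5. Genotype each embryo afterwards, so that expectation does not influence the score.
6. Record absent venous signal in homozygotes as pacemaker loss. This reading is well supported, since isl1 single mutants are also arrhythmic and lack cells with a pacemaker expression profile. Release the line without additional tissue staining.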